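It is easy to read unchanged pigment genes as proof that an extract does nothing to cultured pigment cells. Grown alone, however, these cells lack the hormone that their neighbours in skin supply. An extract that amplifies this hormone shows its activity only when a little is added back.

An antifungal that blocks unsaturated fat synthesis can similarly seem useless against the yeast Cryptococcus in air, yet inhibit it at the carbon dioxide level of tissue, possibly because the gas alters its membranes. Each assay leaves out the circumstance in which the agent counts.

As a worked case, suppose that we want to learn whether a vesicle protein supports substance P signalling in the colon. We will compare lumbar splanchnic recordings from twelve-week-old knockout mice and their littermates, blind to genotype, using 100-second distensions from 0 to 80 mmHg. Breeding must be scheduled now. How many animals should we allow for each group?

A sample-size calculation assumes that the test engages the thing being removed. Where it does not, extra replicates merely measure a near-zero difference more precisely. The protein corresponds to the extract or antifungal, and sustained distension to the missing hormone or gas. We could breed a large cohort and still wrongly dismiss the gene.

Brief ramps produce no detectable substance P-dependent firing, probably because little peptide escapes in that time, so settle the stimulus first. Give two reference ramps to 40 mmHg at 1 mL/h, then one to 120 mmHg at that rate, over about ten minutes. Normalise to the second reference, checking that its raw size is similar between genotypes.

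About a third of the prolonged response depends on substance P. The evidence is limited, and this knockout may remove only part of that share. Pilot normal mice with vehicle or the NK1 receptor antagonist aprepitant (10 µM), confirm a reduction, and use that variance to size the groups for an effect smaller than a third.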